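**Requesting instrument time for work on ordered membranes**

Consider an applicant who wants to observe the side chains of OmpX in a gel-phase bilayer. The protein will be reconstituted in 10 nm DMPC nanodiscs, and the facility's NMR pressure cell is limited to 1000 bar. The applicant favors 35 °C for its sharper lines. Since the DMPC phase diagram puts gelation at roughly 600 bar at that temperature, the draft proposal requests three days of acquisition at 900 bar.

Those three days would be spent on a mostly fluid membrane. OmpX raises the gelation pressure in these discs by about 600 bar, an effect comparable to warming by 10 °C. Between 25 and 35 °C, the midpoint of the loaded discs is roughly

P ≈ 60 × (T − 25) + 600 bar,

where T is in °C. At 35 °C this gives 1200 bar, beyond the cell's limit. At 25 °C it gives 600 bar, and the loaded discs still begin fluid, so both sides of the transition are accessible.

The proposal should also reserve time to locate the transition in the actual sample. One-dimensional proton spectra are collected at 100 bar intervals, each after a 15-minute wait. The acyl-chain intensity falls sigmoidally, and its inflection gives the midpoint. Any comparison with empty discs should be made above 25 °C, so that both samples start fluid.

The applicant should therefore request 25 °C, add about half a day for the lipid series, and run the long acquisitions above the drop seen in the loaded discs.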